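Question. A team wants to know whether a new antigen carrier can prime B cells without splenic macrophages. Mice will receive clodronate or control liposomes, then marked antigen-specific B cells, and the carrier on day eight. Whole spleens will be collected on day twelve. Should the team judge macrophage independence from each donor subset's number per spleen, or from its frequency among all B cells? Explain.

Model answer. The test relies on a drug to remove one contribution while leaving the rest of the system alone. When a drug alters another determinant of the outcome, the two effects merge under the target's name. In mouse heart cells, ranolazine inhibits a current that prolongs each electrical beat, yet the beat gets longer still, probably because other currents are affected too.

The other determinant here is the abundance of B cells generally. Through an unknown mechanism, clodronate can lower it severely despite an eight-day wait. Numbers per spleen could then drop for every subset even if each remaining cell responded normally, and the team would reject a carrier that really does bypass macrophages.

Not all groups find this loss, so the team should check total B cells with counting beads and show them separately. If the pool is smaller, frequency is the better choice, calculated as 100 × subset events ÷ total B cell events in the same spleen. This assumes that donors shrink along with host cells. Unimmunized recipients should therefore show similar donor frequencies under both treatments before the team rests its claim on the normalized response.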